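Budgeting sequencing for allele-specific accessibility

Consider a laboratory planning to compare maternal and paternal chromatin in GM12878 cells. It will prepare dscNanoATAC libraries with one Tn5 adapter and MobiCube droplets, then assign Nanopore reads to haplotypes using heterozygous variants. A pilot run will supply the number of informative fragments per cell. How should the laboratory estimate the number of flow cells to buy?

The estimate depends first on which pilot reads are counted. In these libraries, about four fifths of reads with two barcodes bear the same UMI at both ends. An analyst expecting independent tags may remove them as artifacts, thereby discarding about half of the usable reads. Allelic counts then become thinner, and the budget pays to replace data already in hand.

Begin by extracting both tags and eliminating reads with conflicting cell barcodes or no whitelist match. Admit reads regardless of UMI agreement, including those with one barcode, provided that the insert aligns once. An insert followed by its reverse complement does not qualify. Select primary alignments with mapping quality of at least 30 and with soft and hard clipping each below 150 bases. Collapse reads sharing a cell barcode and mapping coordinates, ignoring UMIs, so that PCR copies are not taken as independent evidence for an allele.

Only then assign haplotypes. Repeat the count on subsamples of the raw reads to see how informative fragments accumulate with depth, and base the order on that curve.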